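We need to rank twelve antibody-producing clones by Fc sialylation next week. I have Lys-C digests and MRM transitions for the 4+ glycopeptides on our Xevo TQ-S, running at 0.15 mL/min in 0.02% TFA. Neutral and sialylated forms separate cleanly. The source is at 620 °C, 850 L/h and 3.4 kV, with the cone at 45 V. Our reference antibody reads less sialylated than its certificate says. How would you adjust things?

Most people would lower cone voltage and offset first, but here that may change nothing while sialic acid keeps falling off. Suspect desolvation heat and gas, then capillary voltage.

Under one sialylated peak, measure the signal for the form one sialic acid smaller, and divide it by the two forms' combined area. Vary those three settings factorially around 400 °C, 400 L/h and 3 kV, with center replicates. Run your clones where that fraction is lowest and parent signal suffices. Peptides may differ, so verify that cone and offset leave it unchanged.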